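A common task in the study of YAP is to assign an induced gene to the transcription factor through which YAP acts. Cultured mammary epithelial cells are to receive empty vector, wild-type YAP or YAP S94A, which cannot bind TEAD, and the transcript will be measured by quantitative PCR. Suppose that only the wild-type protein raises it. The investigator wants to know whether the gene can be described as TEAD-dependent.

This result shows that the mutated region of YAP is needed. Naming the partner takes a further experiment, because S94A also weakens YAP's association with serum response factor (SRF). In MCF-10A cells, the mutant induces neither IL6 nor mammospheres, yet depleting TEAD in cells overexpressing wild-type YAP increases both. A response can therefore vanish with the mutant and survive depletion of the partner it was designed to lose.

To test the requirement, keep YAP wild-type and deplete TEAD. An shRNA targeting TEAD1, TEAD3 and TEAD4 together works in MCF-10A. Compare it with control shRNA in YAP-overexpressing cells, and confirm that the TEAD targets CYR61 and ANKRD1 fall. Give both shRNAs to cells without added YAP as well, since knockdown also reduces whatever TEAD does on its own and can shift the baseline.

Then compare the transcript with and without added YAP under each shRNA. Loss of induction after knockdown supports a requirement for TEAD. If YAP still induces the gene, report that the region around serine 94 is needed and leave TEAD dependence out of the description.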